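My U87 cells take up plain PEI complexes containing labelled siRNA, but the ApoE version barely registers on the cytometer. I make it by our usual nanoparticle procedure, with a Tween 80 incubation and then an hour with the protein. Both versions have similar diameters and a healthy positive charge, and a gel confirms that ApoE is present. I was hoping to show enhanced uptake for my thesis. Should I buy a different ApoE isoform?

Take the Tween 80 out of your procedure and keep your current ApoE for now. Tween 80 is polysorbate 80, which works as an anchor on solid particles but can shut down PEI polyplex uptake all by itself. Affected particles can look normal in buffer and carry extra protein, so your quality checks offer no reassurance. Merely diluting it risks unstable complexes.

Make one batch at N/P 7 in 10 mM HEPES, pH 7.2. After 30 minutes, divide it into four equal portions for buffer, ApoE only, Tween only and your original treatment. Use 12.5 µg/mL ApoE for one hour at room temperature, keeping volumes equal. Give cells 50 pmol siRNA per well in a 24-well plate, include free siRNA, and read trypan-blue-quenched fluorescence after 24 hours without serum.

The evidence behind this diagnosis is limited, but dim Tween-only wells would confirm it. ApoE alone should give a signal slightly above plain PEI, even if its band disappears. For a larger enhancement, try a hydrophobic polymer and check silencing too.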